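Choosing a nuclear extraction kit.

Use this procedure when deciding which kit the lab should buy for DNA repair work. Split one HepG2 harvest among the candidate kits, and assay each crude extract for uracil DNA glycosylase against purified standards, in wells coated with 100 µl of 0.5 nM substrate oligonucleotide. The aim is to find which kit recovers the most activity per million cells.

1. Include 1 µg/ml herring sperm DNA in all extract and standard reactions from the beginning. Otherwise, active extracts read as nearly inactive while the standards perform normally.
2. Never chase a weak signal by changing the load alone. Without competitor, cleavage is marginal below about 0.5 µg and declines above it.
3. Assay 1, 2 and 4 µg with competitor, since proportional readings are needed to calculate recovery.
4. Multiply activity per microgram by protein yield per million cells, and buy the kit with the highest recovery.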